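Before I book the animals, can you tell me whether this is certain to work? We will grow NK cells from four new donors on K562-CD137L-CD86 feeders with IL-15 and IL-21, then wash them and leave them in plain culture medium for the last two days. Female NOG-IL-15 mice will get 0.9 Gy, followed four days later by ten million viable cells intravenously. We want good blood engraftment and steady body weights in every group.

It is the right plan, but it isn't a guarantee. Cells that go into these mice directly from stimulation bring on a short-lived fall in weight at 24–48 hours, with a severity that depends on the donor. Washing and resting prevents that fall, even after irradiation, and the rested cells engraft as well or better. However, it hasn't been shown to make every donor's cells tolerable, and the outcome differs among laboratories.

So check it once with your own cells. Take one culture two days ahead of harvest, divide it and wash both parts, then resupply cytokines to one part only. Give matched viable doses and track weights and circulating human NK cells, with irradiated, uninjected mice as the reference. A donor that turns out to be hard on the mice makes the most informative test.

Make sure your plain medium contains no IL-15, give all four donors the same rest, and watch each group through the second day. Book the animals, and keep your schedule unless that comparison shows resting failing.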